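Along cultured axons treated with the actin stabiliser jasplakinolide, some stretches lack the scaffold protein spectrin, for unknown reasons. A tubulin stain shows that the axon continues. Scoring only spectrin-positive stretches therefore flatters the drug.

Blood stem cells in mice lose much of their surface marker CD201 within hours of inflammation. Counts requiring it fall, although other markers show that the cells remain. The shared pattern is that a selection rule removes the very material that changed.

Worked case.

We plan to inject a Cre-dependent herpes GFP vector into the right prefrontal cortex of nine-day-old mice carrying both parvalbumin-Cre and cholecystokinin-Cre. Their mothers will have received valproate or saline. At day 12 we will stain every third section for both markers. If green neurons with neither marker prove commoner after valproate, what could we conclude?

Again, a treatment can erase the credentials used to admit cells to the count. The two markers correspond to spectrin and CD201, and rejecting unstained green neurons as leak would understate valproate's effect. Cre resembles tubulin in remaining visible, but it comes from the suppressed genes, so its presence needs verifying.

The extra cells are probably neurons that recently lost their marker. These can contain Cre without detectable marker transcript or protein, letting a fast virus label them with no reporter allele. To support that reading, exclude leak in Cre-negative littermates and stain both groups for Cre and the markers on day 9. Equal Cre totals, with more marker-negative cells among them after valproate, would show that affected neurons were accessible at injection.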